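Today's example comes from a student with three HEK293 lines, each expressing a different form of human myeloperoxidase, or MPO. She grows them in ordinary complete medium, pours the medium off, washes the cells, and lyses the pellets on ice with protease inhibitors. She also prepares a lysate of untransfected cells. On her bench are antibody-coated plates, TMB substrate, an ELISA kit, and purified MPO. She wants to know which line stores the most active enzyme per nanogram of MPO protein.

Can she just divide activity by antigen? Recall when that ratio misleads us. MPO that has been secreted sits for hours in medium, where cells and light generate hydrogen peroxide. Some of it is permanently inactivated, by a different amount in each line, and the ELISA counts it anyway. That is why we grow cells with catalase when we compare secreted enzyme.

Now look at what she kept. The medium went into the waste, and her enzyme comes from washed cells. It never sat in that medium, and catalase in the medium does not improve intracellular specific activity. She can use the lysates she has and proceed in the ordinary way.

First, she spins out the debris and makes several dilutions of each lysate, treating all the lines alike.

Second, she captures the MPO on high-binding plates coated with polyclonal antibody at 2 µg/mL. She washes away the rest of the lysate, adds TMB, and develops for 30 to 45 minutes. The untransfected lysate shows her the background.

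Third, she measures total MPO by ELISA. She uses separate wells for this, because the activity reaction can destroy antigen.

Fourth, she reads both assays against the same purified MPO, using roughly 4 to 250 ng/mL for activity and 0.5 to 30 ng/mL for the ELISA. She keeps the readings that fall within each curve and corrects them for dilution.

Finally, she divides active MPO by total MPO and multiplies by 100. That gives specific activity as a percentage of the standard's.

She repeats this with independent cultures and ranks the lines. The ranking describes the enzyme stored in the cells, which is exactly what she asked about.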